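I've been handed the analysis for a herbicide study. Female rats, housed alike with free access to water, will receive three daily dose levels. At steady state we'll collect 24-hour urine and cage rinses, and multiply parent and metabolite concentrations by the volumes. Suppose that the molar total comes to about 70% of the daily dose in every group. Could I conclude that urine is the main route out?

I'm multiplying one measurement by another, in animals kept very much alike. When that is done to remove scatter, it can backfire, since there may be little to remove and the second measurement has its own error. That is probably why amounts often track dose less well than concentrations in such rats, and it could happen to these analytes too.

But my conclusion doesn't rest on a correlation. I'm asking what fraction of the dose leaves in urine, and only an amount can be divided by a dose. A lower R² wouldn't turn 70% into a minority.

So yes, urine would be the main route. I'll multiply by volume as planned, sum the moles in urine and rinse, divide by each rat's daily molar dose, and report the group means with their intervals.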